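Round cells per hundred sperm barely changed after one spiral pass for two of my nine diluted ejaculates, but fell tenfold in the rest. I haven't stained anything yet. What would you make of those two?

I'd first suspect those two were viscous, especially if they dripped threads over 2 cm before dilution. Even diluted, such semen can send large cells out with the sperm, possibly because gel displaces them. The other good possibility is smaller round cells, such as spermatids or lymphocytes, that fall below your spiral's size cutoff. Crowding matters if they were unusually concentrated.

Try four passes of the sperm fraction, counting after each, since the first one or two may mainly condition the fluid.

Measure round cell diameters against a good sample, and stain for CD45, since peroxidase misses lymphocytes. If extra passes fail, wash an aliquot, match its concentration to a good run and sort again. If that rescues it, wash such samples routinely. If small cells persist, use CD45 beads for leukocytes or a density gradient for germ cells.

Check absolute counts in both outlets too, because losing sperm can hide real depletion, and a ratio based on a handful of round cells is unreliable.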